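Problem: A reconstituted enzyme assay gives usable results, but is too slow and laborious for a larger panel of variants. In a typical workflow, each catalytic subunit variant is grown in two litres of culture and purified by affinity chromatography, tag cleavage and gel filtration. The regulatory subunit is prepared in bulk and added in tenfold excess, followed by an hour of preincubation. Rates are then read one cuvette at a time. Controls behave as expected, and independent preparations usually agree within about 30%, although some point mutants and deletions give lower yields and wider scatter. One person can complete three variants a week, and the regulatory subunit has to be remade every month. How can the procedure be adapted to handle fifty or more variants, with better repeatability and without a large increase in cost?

Co-express each tagged variant with untagged regulatory subunit and purify the complex in one affinity step. This removes the monthly preparation and preincubation, and often stabilises marginal variants.

Grow 10 to 50 ml cultures in batches of 24, purify on magnetic beads, leave the tag on and desalt in plates. Measure initial rates in 96-well format, using three independent cultures per variant, with wild-type and inactive controls on every plate. Normalise to catalytic subunit quantified on a gel, which also reveals subunit ratios.

First validate against five previously measured variants, including poor ones. A deletion that gains activity may need its partner while folding, even if wild type works either way. If you see this, recheck other deletions previously scored inactive. Retest weak variants with extra regulatory subunit to identify binding defects. If complexes dissociate on dilution, join the subunits with a flexible linker of 15 to 30 residues, although this can mask changes in affinity.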